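Whenever an incidental trait feeds into a score, groups with more of that trait seem to have more of whatever the score is named after.

Take the connections of disease genes in a molecular network. Against randomly picked genes they look distinctive, but part of the difference belongs to the biological jobs they tend to do. Comparing them with other genes doing the same jobs usually reduces it.

Or take the smoothing of brain scans. A method that respects anatomical boundaries averages fewer image points than ordinary blurring of equal width. If the accuracy score penalises smoothing, it can win by doing less, while anatomy receives the credit.

**Exercise**

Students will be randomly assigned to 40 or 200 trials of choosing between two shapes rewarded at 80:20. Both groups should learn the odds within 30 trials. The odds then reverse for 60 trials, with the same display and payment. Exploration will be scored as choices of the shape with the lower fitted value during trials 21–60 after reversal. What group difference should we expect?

**Solution**

The groups differ in how often they have repeated a choice, and repetition builds habit. Like gene function or the amount of averaging, habit enters the score uninvited. If it is still strengthening after trial 40, expect the 200-trial group to score higher, even with identical willingness to explore. The design alone cannot tell us by how much.

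After reversal, a lower-value choice is usually a return to the old favourite. Dropping 20 trials lets values catch up, but habit can linger for dozens more.

Matching is harder here than for genes, because habit must be estimated. Fit the whole session with a trace for each shape, starting at zero: H ← H + η(c − H), where c is 1 if chosen and otherwise 0. Use P(old) = logistic(βΔQ + κΔH), where Q is value and differences are old minus new. Estimate η from the data. A habit account predicts a larger κΔH after long training, without the lower β that indicates more randomness.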